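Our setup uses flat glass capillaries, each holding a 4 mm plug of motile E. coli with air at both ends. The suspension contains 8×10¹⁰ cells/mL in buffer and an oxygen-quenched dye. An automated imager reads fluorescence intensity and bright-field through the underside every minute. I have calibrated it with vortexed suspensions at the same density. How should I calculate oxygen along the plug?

Intensity read from below reports oxygen reliably only where cells remain mixed through the depth, as in your standards. At your density, oxygen reaches roughly 300 µm in from each meniscus. Beyond that, E. coli stop swimming and carpet the capillary floor. Their scattering darkens the signal, so direct conversion would show oxygen in the depleted middle. Matching the standards' density does not recreate that carpet.

At every time point, find both ends of the dense central stretch in bright-field, and confirm immotility under a stronger objective. Exclude that stretch from conversion and mark it as inferred anoxic. If it has not formed yet, convert everything.

For the two motile end zones, average background-subtracted intensity by distance from the meniscus, flagging any dense band there. Divide by the aerated standard to get F. For linear quenching, c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ the anoxic value of F.

Both profiles should approach zero where the settled stretch begins. Measuring inside it requires something less sensitive to scattering, such as lifetime imaging.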